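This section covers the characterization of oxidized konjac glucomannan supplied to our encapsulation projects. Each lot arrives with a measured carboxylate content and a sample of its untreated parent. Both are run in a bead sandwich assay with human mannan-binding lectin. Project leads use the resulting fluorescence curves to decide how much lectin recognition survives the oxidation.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 and 100 mM CaCl₂. Using only 5 mM can understate binding to carboxylated mannan, even with calcium in vast excess. Higher levels can recover part of the loss, although this is unconfirmed for glucomannan.
2. Titrate both polymers in each buffer, keeping calcium constant through capture, washing and detection, because each stage depends on it.
3. Include blanks and excess-EDTA controls at every level to establish background and calcium dependence.
4. Calculate R, the oxidized concentration divided by the parent concentration giving the same unsaturated, blank-corrected signal. Saturated readings hide differences. If R falls while the parent curve stays put, the buffer accounts for some of the gap.
5. Compare at the lowest level where R plateaus, adding levels as needed, because only that remainder is beyond calcium's reach. Report every level, since no general correction factor exists.
6. For physiological claims, also measure near 1.2 mM free calcium, because high calcium is only diagnostic.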